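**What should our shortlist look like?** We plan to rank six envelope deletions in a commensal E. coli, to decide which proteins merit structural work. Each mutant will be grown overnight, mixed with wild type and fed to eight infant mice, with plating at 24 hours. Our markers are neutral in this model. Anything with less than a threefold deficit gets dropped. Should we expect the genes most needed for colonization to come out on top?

**Best answer:** Most people would ask about marker costs, but yours are neutral, so those won't distort the ranking.

I'd look instead at the single culture age from which everything starts. Moving cells into new surroundings doesn't reset them, and their condition at the move can shape the outcome. Unpurified heart cells made from stem cells show this pattern, for unknown reasons: replate them late, and they tend to conduct poorly even after time to recover.

Your move is from flask to gut, and every strain makes it in stationary phase. Mutants that stay defective in that phase should show up. Those that are abnormal only while growing could land near wild type and be dropped. Growth inside the mouse won't necessarily reveal them, possibly because they pass hazards such as bile before dividing again.

An overnight inoculum can make even a fiftyfold colonization defect look smaller than your cutoff. That knowledge rests on one mutant, so I can't say how many of yours are affected. Image all six in both phases, and before dropping any, compete it again with both strains growing exponentially. Match viable doses by plating, since odd shapes can distort optical density, and use each inoculum's own ratio to calculate its index. Keep every gene that passes your threshold in either phase.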